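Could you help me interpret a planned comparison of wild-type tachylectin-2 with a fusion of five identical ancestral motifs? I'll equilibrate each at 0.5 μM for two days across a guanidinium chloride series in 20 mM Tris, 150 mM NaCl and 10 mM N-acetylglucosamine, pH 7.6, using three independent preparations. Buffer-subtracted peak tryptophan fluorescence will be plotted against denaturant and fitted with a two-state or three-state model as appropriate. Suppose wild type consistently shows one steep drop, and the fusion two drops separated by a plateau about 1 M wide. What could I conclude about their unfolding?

One steep drop means that wild type loses its native fluorescence cooperatively, with no intermediate that this probe can resolve. Two drops mean that, over the range between them, the fusion occupies a state whose fluorescence differs from both the native and unfolded forms.

A three-state model has more parameters and will generally fit better, so could the choice of model create the contrast? It could if your evidence were a faint shoulder or slightly smaller residuals. Here, though, the plateau spans about 1 M denaturant and is visible before you fit anything. A two-state transition with linear baselines cannot give two separated drops, and noise would not reproduce them across independent preparations. Both proteins also share the buffer, concentration and incubation time. The different models are therefore justified by the data.

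Report one midpoint and m-value for wild type, and a pair for each of the fusion's transitions. These describe stability in 10 mM N-acetylglucosamine, which favours whichever states bind it. Converting them to free energies assumes reversible equilibrium, as usual. The extra transition does not itself make the fusion more or less stable, so compare its first midpoint with the wild-type midpoint to see which loses its native state earlier. Fluorescence alone will not tell you whether the middle state has lost particular blades or is a generally loosened propeller.

You could conclude that the two proteins unfold differently under these conditions. Wild type behaves as a single cooperative unit, in an apparently two-state transition, whereas the fusion unfolds in at least two stages through a well-populated intermediate, most simply a partly folded form.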